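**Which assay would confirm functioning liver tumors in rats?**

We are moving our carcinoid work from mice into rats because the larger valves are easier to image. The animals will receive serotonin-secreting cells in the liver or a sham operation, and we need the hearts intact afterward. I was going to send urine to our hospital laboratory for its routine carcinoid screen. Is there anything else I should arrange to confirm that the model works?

**Best answer**

Arrange to measure serotonin itself in that urine. The hospital screen is normally 5-HIAA, which suits patients. In mice with such tumors, however, it can look unremarkable despite right heart valve remodeling, whereas urinary serotonin can distinguish affected animals and follow valve size. That evidence is slim, other labs have had mixed outcomes, and rats may metabolize serotonin differently. Pilot both before picking your primary marker.

Put each rat in its own metabolic cage for 24 hours just before the endpoint, and freeze the urine straight away. Thaw it, centrifuge at 2,000 × g for ten minutes at 4°C, and acidify to pH 2–3. Request unconjugated serotonin by electrochemical HPLC or LC-MS/MS, plus creatinine, and make sure the assay can quantify the traces in sham urine.

Then calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. See whether this or normalized 5-HIAA better separates tumors from shams and tracks right valve volume. A negative hospital screen alone is no reason to abandon your rats.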